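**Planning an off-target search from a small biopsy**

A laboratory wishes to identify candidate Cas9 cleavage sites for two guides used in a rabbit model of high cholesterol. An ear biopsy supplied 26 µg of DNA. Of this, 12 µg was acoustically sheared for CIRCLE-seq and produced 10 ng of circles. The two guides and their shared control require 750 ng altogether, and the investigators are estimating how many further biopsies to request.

The conventional estimate scales input in proportion to the shortfall, giving 900 µg here. Its flaw is the assumption that the losses are unavoidable. Circle recovery can fall far below 1% after sonication yet reach several percent after enzymatic fragmentation. One unproven explanation is that shearing damages DNA ends, a loss that is squared because both ends must accept an adapter.

Enzymatic fragmentation should therefore be piloted before any further biopsy. Exchange the DNA into EDTA-free buffer, and use spare DNA from the same extraction procedure to establish a digestion time giving 300 bp. Digest 3.5–4 µg, carry it through adapter ligation, circularization and removal of linear molecules, and calculate as follows.

Recovery = circle mass ÷ input mass

Required input = (250 ng × number of reactions) ÷ recovery

The remaining 14 µg suffices if recovery reaches about 5.4%. More tissue is justified only if the pilot falls short. The size of the benefit rests on little evidence, and the effect on detection sensitivity is unknown. Laboratories with abundant DNA and adequate sonication yields have little reason to change.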